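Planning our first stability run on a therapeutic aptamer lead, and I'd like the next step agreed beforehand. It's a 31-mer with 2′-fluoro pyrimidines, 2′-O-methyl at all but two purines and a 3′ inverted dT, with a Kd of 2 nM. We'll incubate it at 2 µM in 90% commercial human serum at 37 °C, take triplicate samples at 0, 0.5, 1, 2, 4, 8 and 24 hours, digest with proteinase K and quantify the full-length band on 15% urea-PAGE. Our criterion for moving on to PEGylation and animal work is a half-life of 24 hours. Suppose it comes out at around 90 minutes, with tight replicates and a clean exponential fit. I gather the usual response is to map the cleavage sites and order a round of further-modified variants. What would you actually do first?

We should first ask whether 90 minutes makes sense for this chemistry. Serum's main routes of attack are RNase A type cleavage after pyrimidines and 3′ exonuclease digestion, and we have protected against both. The two remaining purines and the 5′ end could be vulnerable, but we would ordinarily expect many hours, so the result would be surprising.

Could our concentration mislead us? With very little aptamer, adsorption losses could mimic decay, while a large excess could saturate nucleases and flatter stability. At 2 µm, adsorption should be minor, and saturation errs in the wrong direction. Too little proteinase K could leave aptamer trapped with protein, while a long, hot digestion could damage it. But either should affect time zero too, and neither readily produces a smooth decline to almost nothing.

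That leaves the serum. Diluting it would understate normal nuclease activity, so 90% is sensible, but it also gives nearly full exposure to anything peculiar to that bottle. Commercial serum varies in collection and handling, and some microbial nucleases readily cut 2′-fluoro RNA. We have no evidence of contamination, but our triplicates would share it, and an abnormal nuclease would give just as clean an exponential as a normal one. Mapping would locate the cuts in either case, and we could then spend a synthesis round, and risk our 2 nM affinity, resisting an activity absent from patients.

So we would first repeat a short time course in the original lot alongside freshly prepared human serum, including in both a similarly modified aptamer of known stability. If our lead survives in fresh serum, we suspect the lot, and if the reference also collapses in both, we troubleshoot the assay. Only if our lead decays quickly in fresh serum while the reference holds do we map and redesign. We cannot yet know the cause, but we can be confident that this comparison comes before ordering variants.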